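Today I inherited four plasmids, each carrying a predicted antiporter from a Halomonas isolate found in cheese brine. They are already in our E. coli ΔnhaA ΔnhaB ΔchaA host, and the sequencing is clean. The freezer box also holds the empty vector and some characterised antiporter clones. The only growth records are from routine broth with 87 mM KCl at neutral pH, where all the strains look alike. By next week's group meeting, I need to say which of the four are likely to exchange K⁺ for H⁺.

The natural first move is to keep the routine broth and raise its pH until the vector strain gives up. But that broth's potassium helps the host withstand alkali. At pH 8.0 the vector would still grow, and by pH 8.5 I could be losing real antiporters along with it. I will therefore drop the KCl and hold the pH at 8.0, relying on the potassium already in the nutrients to support rescue.

I need 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, brought to a final pH of 8.0 with Tris base, plus a matching batch at pH 7.0. I must not reach for KOH or NaOH at the meter, and no NaCl goes in either.

Three controls will accompany the candidates: the vector, an established K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter, which would expose rescue by contaminating sodium. I will grow all seven strains to OD600 1.0 in the pH 7.0 batch, dilute them 1:100 into each medium, and read OD600 after a full 24 hours at 37 °C. Rescued cells can lag for roughly half a day under sodium stress, so I should allow for a slow start here too.

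Before scoring, I need to see all seven growing at pH 7.0, with the positive control growing and both negatives failing at pH 8.0. The evidence behind these conditions is slim, and our yeast extract has its own trace cations. If the controls misbehave, I will work through small increments from pH 7.5 to 8.5 and keep the gentlest that divides them.

Any candidate that fails gets another try with 87 mM KCl, in case its potassium affinity is low. Any that grows goes on my slide as provisional until I have seen acridine orange dequenching in everted vesicles with sodium-free KCl.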